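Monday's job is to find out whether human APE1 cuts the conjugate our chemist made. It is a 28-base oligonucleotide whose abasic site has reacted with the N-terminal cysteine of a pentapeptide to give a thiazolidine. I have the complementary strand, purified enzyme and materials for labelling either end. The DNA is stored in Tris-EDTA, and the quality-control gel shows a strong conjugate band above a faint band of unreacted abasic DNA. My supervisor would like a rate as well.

Magnesium will decide this. At the customary 10 mM and pH 7.5, I could use micromolar APE1 and see almost nothing, so I need a parallel set at 0.1 mM MgCl2 and pH 6.8. The storage EDTA could swallow that little magnesium, so I'll exchange it out first.

I'll anneal at the last moment, titrate 0.1 to 600 nM enzyme at 30°C, and sample at 0, 5, 10, 20, 30 and 40 minutes. I expect the low-magnesium rate to level off around 20 nM. Beyond that, only waiting helps.

That faint abasic band will give the same 5′-labelled product, so I must track the conjugate's share of each lane. Plotting ln(fraction remaining) against time gives a slope of −k, and the half-life is 0.693/k. Any fast early phase gets its own fit.

My controls are no enzyme, 10 mM EDTA in place of magnesium, plain abasic DNA and undamaged DNA. I'll believe in incision when loss exceeds the controls and a 3′ label reveals a slower, peptide-bearing fragment. The rate gets reported with its buffer.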